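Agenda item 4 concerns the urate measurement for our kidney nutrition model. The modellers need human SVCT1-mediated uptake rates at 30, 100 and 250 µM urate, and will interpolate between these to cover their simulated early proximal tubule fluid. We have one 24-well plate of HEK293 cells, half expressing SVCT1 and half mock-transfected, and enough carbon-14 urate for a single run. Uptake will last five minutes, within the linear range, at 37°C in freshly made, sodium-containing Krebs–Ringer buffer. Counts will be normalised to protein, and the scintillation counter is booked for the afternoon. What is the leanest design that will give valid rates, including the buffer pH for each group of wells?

I have twelve expressing wells and twelve mock wells, so three concentrations leave four replicates of each. Adding a second pH would cut that to two, and the quantity I need is a difference between two noisy measurements. There would have to be a strong physiological reason to pay that price.

SVCT1 activity does fall with acidity, and proximal tubule fluid acidifies as bicarbonate is reabsorbed. But the fluid starts as filtrate at about pH 7.4, and values near 6.7 belong further downstream. The modellers want the early segment and are interpolating only over concentration, so 7.4 is a reasonable match. Urate, with a pKa near 5.5, is almost entirely ionised there, and 250 µM is below its solubility limit. Fresh buffer and a five-minute incubation leave little opportunity for precipitation or pH drift.

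Could I economise on the mocks? Endogenous uptake and trapped label both vary with concentration, and may be a substantial share of the counts, so I want matched mocks at every level. Sodium-free wells would address mechanism, but mock subtraction already isolates the SVCT1 contribution. Linearity is established, so I need no time course. Triplicates would save six wells that are already available, at the cost of precision in an unrepeatable run.

Three points would define a Km poorly, but nobody needs one. Urate is a fairly low-affinity substrate, so I expect a gentle curve that tolerates interpolation across this range.

I would use pH 7.4 for every well, with four SVCT1 and four mock wells at each of 30, 100 and 250 µM urate. Subtract the matching mock mean and report pmol per minute per mg protein, with standard errors. I am fairly confident this is the leanest sound design for a single run.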